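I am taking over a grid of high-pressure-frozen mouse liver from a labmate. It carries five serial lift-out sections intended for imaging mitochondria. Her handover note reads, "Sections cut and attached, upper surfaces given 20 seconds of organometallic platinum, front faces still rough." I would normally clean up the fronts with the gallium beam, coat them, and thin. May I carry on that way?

The telling detail is that she coated the upper surfaces after cutting. Polishing and then coating fails to suppress curtaining when those surfaces are bare, probably because the beam transfers their roughness into the face. Yours are covered, so carry on normally.

Polish at 30 kV and 1 nA, coat the fronts for about 60 seconds at the milling angle, and thin at progressively lower currents.

Results with this preparation vary among labs, so verify that the first polished face is smooth and that its platinum rim later appears intact by cryo-TEM.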